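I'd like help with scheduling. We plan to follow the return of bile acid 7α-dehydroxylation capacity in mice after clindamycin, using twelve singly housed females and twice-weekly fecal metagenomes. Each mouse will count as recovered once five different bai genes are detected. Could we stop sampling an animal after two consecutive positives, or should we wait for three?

Cage mates reseeding one another would ordinarily be my first concern, but your mice live alone.

Before choosing a number, notice that your endpoint recognises one group by its markers while the surrounding population is being replaced. If newcomers bear the same markers, they will be mistaken for that group however often you repeat the test. Immunologists meet this in zebrafish, where a macrophage reporter also labels some neutrophils arriving at a wound, so one cell type's arrival is credited to another.

Your newcomers could be bacteria with relatives of the Bai enzymes. That is probably why human short bowel stool can contain baiA, baiB, baiCD, baiF and baiH, yet almost no secondary bile acids. In mice this is only a suspicion, but you could date recovery too early and stop collecting before it happens.

Tie the provisional endpoint to baiE. Take baiG or baiI as reassurance, but don't wait for them, because producers can lack them. Search with diverse references, including Oscillospiraceae and mouse gut carriers, or a missed producer will make recovery look late. Lowering the identity cutoff instead risks counting baiE-like genes outside complete operons. Bank pellets throughout the first run, and measure bile acids across several animals' time courses. Deoxycholic acid should return with baiE if the marker transfers. Choose between two and three positives only after checking that.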